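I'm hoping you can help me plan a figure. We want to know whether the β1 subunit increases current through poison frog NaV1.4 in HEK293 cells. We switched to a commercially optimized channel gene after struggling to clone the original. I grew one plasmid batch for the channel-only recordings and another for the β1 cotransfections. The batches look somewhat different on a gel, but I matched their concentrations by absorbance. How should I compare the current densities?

A comparison now could credit β1 with a difference caused by damaged plasmid. This gene can rearrange in bacteria despite commercial optimization, and absorbance cannot reveal that. Digest and sequence both batches. If independent clones keep rearranging, resynthesize the gene to be maximally different from the native DNA: use the most distant synonymous codon throughout, remove new repeats, preserve the protein, and decline vendor optimization. Experience with this fix is limited, so verify the sequence after regrowth. Then repeat both conditions from one verified batch, with mock controls.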